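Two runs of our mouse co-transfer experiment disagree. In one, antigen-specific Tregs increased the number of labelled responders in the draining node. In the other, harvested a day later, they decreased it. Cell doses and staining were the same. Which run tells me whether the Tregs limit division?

A node sample contains only the cells that have not yet departed. Tregs seem to slow departure as well as division, so both runs could be right, and neither settles your question.

Harvest both groups on successive days within one experiment, initially days 3 through 5. Compare total responders, excluding Tregs, and their dye dilution in node, spleen and target tissue together. Reduced dilution and numbers across organs support suppression if survival is unchanged. Retention is still an inference, so look for its signature, which is a fuller node with fewer responders elsewhere.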